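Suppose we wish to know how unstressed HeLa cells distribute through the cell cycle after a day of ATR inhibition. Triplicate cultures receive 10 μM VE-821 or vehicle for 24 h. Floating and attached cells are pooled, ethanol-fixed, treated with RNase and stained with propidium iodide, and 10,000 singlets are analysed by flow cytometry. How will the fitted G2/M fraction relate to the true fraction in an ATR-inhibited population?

Your cells first need to experience real ATR inhibition, so it is fair to ask whether enough VE-821 reaches its target. It enters cells readily, and 10 μM is a standard concentration for suppressing ATR signalling in human lines. It would have to be largely inactive for you to be measuring an effectively untreated population, which is unlikely with a sound stock. A modest change in profile would not imply failure, since unstressed cells depend less on ATR than damaged ones do.

Over the day, most cells pass through S phase with extra origin firing, slower forks and a weakened brake on mitotic entry. Some round up or detach, but pooling the floaters retains them. At harvest they lose the drug, and ATR can begin to recover. However, trypsinisation and washing take roughly 15 to 30 minutes, against several hours spent in G2/M. Only a few cells will finish dividing before ethanol stops everything.

Some cells may also enter mitosis with incompletely replicated DNA, or fail division and become 4N G1 cells. Propidium iodide would misassign these, but they would need to be common to distort the fit appreciably. After about one cycle without added replication stress, they should be a small minority.

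I would expect the fitted G2/M fraction to approximate the true fraction well, roughly within a few percentage points, with most uncertainty at the late S boundary. Your protocol is suitable as it stands, and the result represents G2 and mitosis combined.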